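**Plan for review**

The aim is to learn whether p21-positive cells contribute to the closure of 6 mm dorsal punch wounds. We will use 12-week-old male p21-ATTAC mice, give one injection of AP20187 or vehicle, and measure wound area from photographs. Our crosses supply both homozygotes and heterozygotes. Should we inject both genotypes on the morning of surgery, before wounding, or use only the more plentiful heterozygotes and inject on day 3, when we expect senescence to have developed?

**Review**

The second option combines one transgene copy with a late dose, and either can leave you with a null for cells that matter. In young adult males of this line, a single dose before wounding delays early closure in homozygotes but has no significant effect in heterozygotes. A day 3 dose has no significant effect through day 6. There is also no need to wait for p21, which appears at the wound edge within 3 hours.

Take the first option. Results are not uniform across labs, so run it as a check on your own colony.

1. Randomize mice of each genotype to drug or vehicle.
2. Inject 2 mg/kg AP20187 or vehicle intraperitoneally 3 hours before making the punches.
3. Photograph at surgery and on days 1, 2 and 3. Calculate percent closure as 100 × (1 − current area/starting area).
4. Treat and wound a separate, full-sized cohort in the same way, and stain for p21 protein 24 hours after injection.
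5. Count dermis and epidermis separately. Expect partial depletion, since dermal counts can drop while keratinocytes show no clear change.
6. Compare the drug's effect between genotypes directly, using a genotype-by-treatment interaction for both counts and closure.

That last comparison matters because significance in only one genotype does not show that the two differ. One copy might supply too little caspase, but the genotypes might also respond alike, with only one small group reaching significance by chance.

Let the counts guide your breeding. If neither genotype depletes, examine group size, drug, dose, delivery and assay. If heterozygotes show clear dermal depletion similar to that of homozygotes, keep them; a closure null could then be real or reflect small groups or surviving cells. If homozygotes deplete clearly more, breed homozygotes for the rest of the project.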